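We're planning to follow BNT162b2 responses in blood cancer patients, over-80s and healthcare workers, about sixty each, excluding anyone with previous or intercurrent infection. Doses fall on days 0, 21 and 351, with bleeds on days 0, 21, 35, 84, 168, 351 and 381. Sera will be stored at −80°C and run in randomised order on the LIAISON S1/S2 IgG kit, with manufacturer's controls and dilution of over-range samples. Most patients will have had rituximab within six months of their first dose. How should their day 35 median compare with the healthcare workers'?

I start with what rituximab leaves available to respond. It removes CD20-positive B cells, and recovery usually begins only six to nine months after the last infusion. Existing plasma cells survive, but these infection-naive patients need to recruit B cells against a new antigen. Most will therefore receive both priming doses with very few of the necessary cells. Healthcare workers, meanwhile, should be near their peak on day 35, two weeks after dose two.

I wonder whether the kit's antigen format could distort that comparison. An assay using trimeric spike presents some conformational epitopes that separate S1 and S2 subunits miss, and it may detect more weak responders or give different fold changes over time. To reverse this result, however, the patients would have to make abundant antibody directed almost entirely at epitopes this kit misses. B-cell depletion reduces antibody production broadly, and S1 includes the receptor-binding domain, so that is implausible. Another kit could shift borderline classifications and the numerical ratio while preserving the ranking.

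I also consider passive antibody from immunoglobulin replacement or prophylactic monoclonals, which could make a nonresponder look positive. That is worth recording, and the day 0 sample will help identify it, but it would have to affect a large share of the patients to lift their median substantially.

I expect the patients' day 35 median to be far below the healthcare workers', probably by at least tenfold and quite possibly below the positivity cutoff or quantification limit. Nearly all healthcare workers should seroconvert, with a median roughly in the hundreds of AU/mL. Some patients, especially those without recent rituximab, may respond well. If the patient median falls below the measurable range, I would report it as such alongside the proportion seropositive, without calculating an exact fold difference. Their T-cell responses may still be present.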